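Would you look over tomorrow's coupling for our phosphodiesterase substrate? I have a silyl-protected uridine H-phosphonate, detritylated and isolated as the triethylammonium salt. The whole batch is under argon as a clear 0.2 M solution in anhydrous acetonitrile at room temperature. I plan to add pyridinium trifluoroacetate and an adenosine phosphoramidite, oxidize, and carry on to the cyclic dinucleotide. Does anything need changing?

Go ahead with your usual activator. These salts need dichloroacetic acid and pyridine pretreatment when they dissolve poorly in acetonitrile, but yours is already dissolved at twice the coupling concentration.

Add the activator and 1.3 equivalents of amidite, bringing the H-phosphonate to about 0.1 M, and stir for 10 minutes at room temperature. Solubility alone does not guarantee coupling, so start with a small portion and look for the phosphite triester near 140 ppm by phosphorus NMR. Then oxidize with 3 equivalents of tert-butyl hydroperoxide for 30 minutes and continue as planned.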